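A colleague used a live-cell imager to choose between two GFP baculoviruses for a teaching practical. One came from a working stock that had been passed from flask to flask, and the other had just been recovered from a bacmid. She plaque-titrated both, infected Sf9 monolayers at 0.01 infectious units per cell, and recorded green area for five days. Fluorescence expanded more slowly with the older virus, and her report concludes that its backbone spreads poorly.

Only one stock was serially passaged, so it may contain more defective interfering particles. Plaque counts miss these, and they can slow fluorescent spread even at 0.01.

She should image both viruses at 0.001, 0.01 and 0.1 on one plate, with three wells per condition, naming the lowest dose as decisive beforehand and verifying that it takes in each well. If the lag vanishes there, where coinfection is initially rare, the preparation is probably responsible. If it persists throughout, her conclusion gains support. The safe dose is poorly established, so a fresh stock should confirm either reading.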